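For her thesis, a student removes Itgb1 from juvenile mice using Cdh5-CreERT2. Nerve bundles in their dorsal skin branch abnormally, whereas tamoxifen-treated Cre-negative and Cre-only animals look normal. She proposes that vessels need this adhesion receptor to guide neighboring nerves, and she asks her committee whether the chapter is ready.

Question 1. What can she conclude?

Itgb1 is required in Cdh5-expressing cells. These include perineurial cells, which express VE-cadherin, recombine with this driver and can influence nerve branching.

Question 2. Why don't her controls establish a vascular cause?

Both leave Itgb1 intact in endothelium and perineurium alike, so neither separates them.

Question 3. Which experiment would?

She should delete with Krt19-CreERT, which spares skin vessels, and compare reporter-positive nerves between mutants and controls. Matching defects support perineurial involvement, but sparse deletion makes a negative result inconclusive. Claiming endothelium requires a driver that demonstrably spares perineurium.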